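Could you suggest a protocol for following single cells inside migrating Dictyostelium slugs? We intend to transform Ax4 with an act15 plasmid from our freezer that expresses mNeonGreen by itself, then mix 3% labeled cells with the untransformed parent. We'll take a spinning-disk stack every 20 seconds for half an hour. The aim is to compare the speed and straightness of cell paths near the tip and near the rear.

An Ax4 cell that glows with plasmid-expressed free mNeonGreen during growth can be dark by the time it is part of a slug. Sparse labeling would hide that loss, because you expect few bright cells anyway. You could end up tracking a small remnant of the cells you labeled. Laboratories get different results with this tag, so let an unmixed sample decide whether your plasmid will do.

1. Electroporate Ax4 with 1 μg of plasmid and grow the cells under selection in HL5 at 22°C. Grow untransformed cells without selection for background measurements.
2. Image both growing cultures using 488 nm excitation and a 525/50 filter. Save those settings.
3. Wash each culture in phosphate buffer (12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5). Resuspend at 2 × 10^7 cells/mL and spot 5 μL on 2% agar, keeping the cultures separate for now.
4. When slugs form, within about 15–24 hours, cut out the agar. Invert it onto a coverslip carrying one or two 50 μm spacer rings filled with liquid paraffin.
5. Image about ten transformed slugs from end to end at the saved settings, and subtract the untransformed background. Judge how much of each slug is fluorescent, since a few normal-looking cells can remain in an otherwise dark slug.
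6. If the cells remain filled with signal throughout, keep your plasmid. If they fade, replace mNeonGreen with Achilles in the same vector. Achilles stays bright in slugs under act15 and uses the same optics. With an unfused marker, there is no fusion order to reverse.
7. If both reporters fade, inspect the promoter, plasmid and optics.

Once you have a line that lights up whole slugs, mix it at 3% with the parent before spotting. Mount the slugs in the same way, collect your 20-second stacks, and compare the front and rear tracks.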